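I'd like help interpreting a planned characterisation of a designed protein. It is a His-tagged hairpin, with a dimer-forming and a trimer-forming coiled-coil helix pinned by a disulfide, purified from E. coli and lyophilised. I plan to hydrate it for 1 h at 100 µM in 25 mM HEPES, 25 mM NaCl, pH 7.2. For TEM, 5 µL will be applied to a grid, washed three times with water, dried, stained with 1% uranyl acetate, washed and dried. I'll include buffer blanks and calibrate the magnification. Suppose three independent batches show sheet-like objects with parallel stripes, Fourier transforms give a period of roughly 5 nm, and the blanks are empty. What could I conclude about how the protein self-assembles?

Let's follow the protein from tube to transform. After hydration, it could be free hairpins, assemblies or undissolved powder. The grid keeps whatever adsorbs, and the washes remove most soluble protein and salt. We therefore see a selected fraction, and sheets could be a minority even if they dominate the images.

Next we dry it. Could that create the stripes? Wrinkles are usually coarser and irregularly spaced, so they would hardly give the same 5 nm period across three batches. Washing also leaves little free protein to crystallise during drying. Flattening and shrinkage are likelier, but these would shift an existing spacing.

Then we stain. Uranyl salts can form deposits, but little buffer remains to precipitate them, and the blanks are empty. The transform most plausibly reports stain lying between repeating protein features, and 5 nm suits coiled-coil dimensions.

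We can conclude that the protein reproducibly forms ordered, sheet-like assemblies with a repeat of roughly 5 nm in the dried, stained state. That is consistent with coiled-coil-directed assembly, although stripes alone do not establish a hexagonal network, the helix pairings or the yield. Cryo-TEM or solution X-ray scattering would give us the hydrated spacing.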